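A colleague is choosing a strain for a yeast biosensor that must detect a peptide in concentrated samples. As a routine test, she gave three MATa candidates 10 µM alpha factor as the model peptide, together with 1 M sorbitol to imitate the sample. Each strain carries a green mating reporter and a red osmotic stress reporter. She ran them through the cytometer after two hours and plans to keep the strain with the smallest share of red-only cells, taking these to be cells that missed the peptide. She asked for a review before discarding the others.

Repeat the test with 0.75 M KCl in place of sorbitol, and count dead cells under the combined treatment. Sorbitol is well tolerated alone, but with this much pheromone it can kill about a third of cells in two hours, whereas KCl usually costs well under a tenth. Dead cells stop making reporter and can fluoresce red, so her ranking may reflect survival more than detection.

Mix log-phase culture 1:1 with normal-strength synthetic complete medium containing 1.5 M KCl and 20 µM alpha factor. Include untreated, peptide-only and salt-only tubes. Stain samples with 0.01% methylene blue at the start, at two hours and at the endpoint, and divide blue cells by the total, counting several hundred. The expected losses come from one strain background, so each candidate needs its own count.

On the cytometer, exclude dead cells with a marker independent of both reporters, report that fraction, and run treated reporter-free cells to reveal false red signal. Follow the survivors for three hours before ranking, because salt delays the mating response.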